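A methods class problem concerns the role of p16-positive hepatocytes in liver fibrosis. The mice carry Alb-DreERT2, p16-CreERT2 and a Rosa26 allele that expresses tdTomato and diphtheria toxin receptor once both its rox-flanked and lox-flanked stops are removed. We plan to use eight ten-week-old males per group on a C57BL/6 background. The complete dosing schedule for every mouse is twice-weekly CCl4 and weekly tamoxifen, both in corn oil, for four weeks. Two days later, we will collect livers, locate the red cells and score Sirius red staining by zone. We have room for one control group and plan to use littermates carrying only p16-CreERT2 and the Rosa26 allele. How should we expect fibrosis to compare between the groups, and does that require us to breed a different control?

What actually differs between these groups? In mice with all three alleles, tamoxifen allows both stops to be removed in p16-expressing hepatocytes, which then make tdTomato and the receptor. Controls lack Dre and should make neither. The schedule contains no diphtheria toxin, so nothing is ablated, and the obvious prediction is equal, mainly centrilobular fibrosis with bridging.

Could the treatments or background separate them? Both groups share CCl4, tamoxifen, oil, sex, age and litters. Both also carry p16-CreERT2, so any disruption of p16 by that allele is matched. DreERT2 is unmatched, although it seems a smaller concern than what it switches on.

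Does what it switches on have any practical route to changing the scar? The red protein is a label, and the receptor kills cells only when toxin is supplied. Even if the remaining stop leaked in hepatocytes that had lost the first one, those cells would merely be sensitive to something they never receive. The receptor derives from a growth factor, but nothing stated suggests that expressing it in a subset of hepatocytes would noticeably alter the response to four weeks of CCl4.

Would another genotype then change my reading? Both groups keep their p16-positive hepatocytes and receive the same injury, so there is no killing for a different control to account for. The planned littermates also show whether red cells arise without Dre, which is useful when the aim is to locate them.

I would keep those littermates and breed nothing else. I am fairly confident that Sirius red staining will be similar in both groups and mainly pericentral, with red hepatocytes essentially confined to mice carrying all three alleles. The result will map the labelled cells relative to the scars, and equal fibrosis will say nothing about whether they help to cause it.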